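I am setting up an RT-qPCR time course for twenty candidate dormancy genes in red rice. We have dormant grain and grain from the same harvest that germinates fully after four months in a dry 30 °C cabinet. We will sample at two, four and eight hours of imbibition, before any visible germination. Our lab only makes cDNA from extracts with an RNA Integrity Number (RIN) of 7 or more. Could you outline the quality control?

Change that threshold first, because it could discard your whole stored group. Warm afterripening can lower RIN by about two units despite full germination, and you should expect the gap at all three times. Its size is not widely established, so pilot both lots together. If dormant extracts score 8 to 9 and stored ones consistently score 6 to 7, accept both. Use random priming and short amplicons throughout. Treat the gap as a treatment effect confounded with dormancy, and avoid simply regressing out RIN, which could remove real expression differences.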